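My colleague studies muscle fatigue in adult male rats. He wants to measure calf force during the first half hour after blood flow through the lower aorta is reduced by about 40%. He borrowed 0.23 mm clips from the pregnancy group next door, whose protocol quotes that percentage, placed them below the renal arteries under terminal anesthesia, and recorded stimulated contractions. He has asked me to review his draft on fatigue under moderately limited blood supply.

The description "moderately limited" is probably wrong. In pregnant rats of around 370 g, this clip leaves only about 15% of distal aortic flow when first applied. The quoted percentage cannot be read as an immediate loss of flow. Perfusion pressure is a separate quantity, and tissue flow days later probably benefits from compensation. His muscles may therefore have been contracting with very little blood supply.

I would have him calibrate in males of his own weight range. A gap of about 0.43 mm is the starting point for an acute 35–40% reduction in dams, but it is only a first guess for males. He should also obtain 0.38 and 0.48 mm spacers.

With a transit-time probe between the clip site and the iliac bifurcation, he should record ten minutes of baseline and five minutes of clipped flow at constant anesthetic depth. The percentage lost is 100 × (1 − clipped flow / baseline flow). He should widen for too much loss or narrow for too little, in small increments, and then repeat the force recordings.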